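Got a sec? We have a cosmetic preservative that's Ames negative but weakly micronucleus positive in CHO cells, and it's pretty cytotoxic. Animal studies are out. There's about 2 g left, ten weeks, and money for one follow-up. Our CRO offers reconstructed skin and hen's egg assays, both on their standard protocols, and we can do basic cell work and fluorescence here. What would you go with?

I'd go with the reconstructed skin micronucleus assay. It matches the endpoint and exposure route, is recognised by the SCCS, and should fit your 2 g, which eggs at up to 100 mg each could exhaust.

1. Book now, confirming that the quote covers range finding and 72-hour exposure, since a 48-hour negative would need confirmation.
2. Ask for acetone or ethanol as vehicle, triplicate tissues and closely spaced doses up to about 55% cytotoxicity.
3. Meanwhile, use about 100 mg for an in-house micronucleus test in p53-competent TK6 cells. A negative supports a misleading CHO result. If it's positive, centromere staining distinguishes chromosome loss, which has a threshold, from breakage.

Eggs would be the better choice if substantial oral exposure is expected, provided your 2 g covers the doses. If toxicity caps standard day 8 dosing below 1 mg/egg, a negative needs a day 9 retest, when embryos may tolerate more, so get that quoted too.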